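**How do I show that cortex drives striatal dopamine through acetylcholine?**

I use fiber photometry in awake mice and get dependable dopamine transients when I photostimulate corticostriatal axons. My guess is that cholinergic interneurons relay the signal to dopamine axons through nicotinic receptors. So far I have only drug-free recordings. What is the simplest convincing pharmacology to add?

**Best answer:** Most people would start by injecting mecamylamine intraperitoneally. Unfortunately, your transients could survive 10 mg/kg even if they depend heavily on nicotinic receptors. That same dose strongly reduces visually evoked dopamine, so a sensory positive control would give false reassurance. Side effects outside the brain restrict higher dosing, and dimming the light is no assured fix.

Put the antagonist directly under the fiber. An optofluid cannula carries both light and fluid to one spot, although you may need new mice to use it.

Collect about 7.5 minutes of trials, one every 30 seconds. Pump in 0.6 µL of 2 µg/µL mecamylamine over 10 minutes, then rerun the trials. Give each mouse a matching saline infusion on another day, balancing the order, and compare 100 × peak after / peak before between treatments.

Expect somewhat less than half the signal to remain. Because this concentrated solution might also block NMDA receptors, check that evoked acetylcholine survives it. The recipe has only limited support, all from dorsomedial striatum, so confirm it at your coordinates.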